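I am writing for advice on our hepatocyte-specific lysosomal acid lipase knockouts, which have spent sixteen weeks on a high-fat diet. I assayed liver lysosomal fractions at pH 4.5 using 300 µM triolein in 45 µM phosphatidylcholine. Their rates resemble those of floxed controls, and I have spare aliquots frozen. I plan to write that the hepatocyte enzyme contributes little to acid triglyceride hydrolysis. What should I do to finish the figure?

Hold that conclusion until you have supplied negatively charged phospholipid. Your present substrate suits the other acid lipases but activates lysosomal acid lipase weakly, so even a complete deletion can go unnoticed.

1. Prepare a second emulsion, replacing a quarter of the phosphatidylcholine, by moles, with phosphatidylinositol. This is the essential change. You can also include 17 µM bis(monoacylglycero)phosphate.
2. Assay your spare aliquots on both emulsions together. Expect the controls to pull ahead on the new one. There is little evidence for predicting the gap on your diet, so let this pilot establish it.
3. Pair every vehicle tube with one containing 20 µM Lalistat 2. Plot the inhibited portion as lysosomal acid lipase and the resistant portion separately, both in absolute units. Some sensitive activity may persist because other liver cells still make the enzyme and may pass it to hepatocytes.
4. Verify lysosomal enrichment in each genotype, since fat interferes with fractionation.
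5. Size any follow-up from the new difference Δ, allowing about 16(SD/Δ)² + 1 mice per group for 80% power.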